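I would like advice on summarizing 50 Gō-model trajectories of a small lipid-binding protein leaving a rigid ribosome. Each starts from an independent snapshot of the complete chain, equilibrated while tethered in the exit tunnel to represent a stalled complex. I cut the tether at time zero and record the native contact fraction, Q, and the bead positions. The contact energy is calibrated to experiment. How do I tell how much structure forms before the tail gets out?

Find the frame where the last residue clears the tunnel in each run, and average Q over those frames, with a standard error across runs. Subtract the starting Q to get the gain during escape.

Contacts can be artificially high when a chain is lengthened faster than it can diffuse along the tunnel, seemingly through crowding. Yours starts complete and equilibrated, and it never gains a residue, so that cause is absent. No elongation-rate control is needed, and you can report these values as your model's folding upon release from a stall.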